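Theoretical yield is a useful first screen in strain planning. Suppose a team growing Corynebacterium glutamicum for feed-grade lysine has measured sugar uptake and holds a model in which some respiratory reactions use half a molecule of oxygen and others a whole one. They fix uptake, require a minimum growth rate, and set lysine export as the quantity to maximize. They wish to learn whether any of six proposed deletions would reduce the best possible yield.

Solve the standard linear program on the existing model, once for the parent and once per deletion. Impose mass balance, the uptake rate and the growth requirement, set disabled reactions to zero, and maximize lysine export. Dividing export by sugar uptake gives the yield ceiling.

Mixed conventions for writing equations do cause trouble when an objective adds up many fluxes, as in minimizing total flux or distance from a parent strain. Doubling an equation halves its numerical rate and changes its influence on the sum. Chemically identical models may then disagree even about survival, and distance is better expressed through each metabolite's total production.

This team is optimizing just one flux. Rewriting a respiratory step with twice the coefficients, and half the bounds, permits exactly the same conversions of sugar into lysine. The ceiling cannot move, and no correction is needed.

A deletion whose optimum falls below the parent's has therefore removed capacity from the modeled network. An unchanged optimum means the full yield remains possible, although living cells may fall well short of it.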